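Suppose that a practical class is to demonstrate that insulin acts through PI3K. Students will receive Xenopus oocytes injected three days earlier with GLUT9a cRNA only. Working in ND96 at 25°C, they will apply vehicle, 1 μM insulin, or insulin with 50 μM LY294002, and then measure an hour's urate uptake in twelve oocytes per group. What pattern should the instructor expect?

An inhibitor experiment needs a response to inhibit, and this one leaves the production of that response to the cell's resident pathway. A solution that supports survival does not necessarily support a large response. When it does not, stimulated and resting cells look alike, and any effect of the inhibitor on resting activity dominates the picture.

For oocytes, the limiting ingredient is known from experience to be external K⁺, which probably restrains insulin signalling. In ND96, the vehicle and insulin groups should be nearly level. The inhibitor group may fall below both, since LY294002 also lowers basal uptake. Students would conclude that insulin does not regulate GLUT9a.

The 2 mM K⁺ in ND96 hides a rise of about threefold, so the class should work in isotonic K⁺-free medium. This contains 98 mM NaCl, 1.8 mM CaCl₂, 1 mM MgCl₂ and 5 mM HEPES at pH 7.4. Use it for 30 minutes of pretreatment and throughout uptake, and LY294002 should nearly abolish a now obvious stimulation. Add inhibitor-only and water-injected groups, and have one bench run the full set in ND96. Since both the buffer and the drug can move the baseline, students should subtract background and express each insulin effect as a difference and as a ratio against its matching insulin-free group.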